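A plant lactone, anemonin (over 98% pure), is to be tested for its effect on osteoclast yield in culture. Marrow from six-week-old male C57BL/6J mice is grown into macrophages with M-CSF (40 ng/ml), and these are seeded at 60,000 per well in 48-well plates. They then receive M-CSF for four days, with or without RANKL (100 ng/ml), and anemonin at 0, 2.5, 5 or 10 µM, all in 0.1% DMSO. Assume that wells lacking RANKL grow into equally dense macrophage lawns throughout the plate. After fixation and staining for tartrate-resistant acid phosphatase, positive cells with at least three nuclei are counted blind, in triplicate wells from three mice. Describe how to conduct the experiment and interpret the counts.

Anemonin contains electrophilic lactone groups that can react with cellular thiols, so it could lower osteoclast counts simply by killing precursors. That explanation requires substantial cell loss, because fusion depends on density. Yet wells without RANKL receive the same doses for the same four days and form equally dense lawns. Confluence could conceal slight slowing of growth, but hardly enough killing to explain a large fall in osteoclasts.

The same reactivity could consume some anemonin in serum-containing medium. This would affect potency at the nominal dose without creating false inhibition, and fresh dosing limits it. DMSO can influence differentiation, but is low and matched at 0.1%. Fixation and staining follow washing, leaving little compound to interfere with the phosphatase reaction.

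The experiment can proceed as planned. Seed each mouse's cells across all conditions, allow attachment, and add treatments from thousandfold DMSO stocks. Renew medium, cytokines and compound on day two. On day four, wash, fix briefly in paraformaldehyde, stain all wells together and count positive cells with at least three nuclei across each well. Average the triplicates and express each dose relative to that mouse's RANKL plus vehicle value. Wells without RANKL should contain essentially no osteoclasts.

A dose-dependent fall, with smaller osteoclasts and persisting mononuclear cells, means that anemonin reduces RANKL-driven osteoclast yield without general precursor toxicity. Unchanged counts and sizes mean no detectable effect up to 10 µM. The counts alone do not distinguish effects on commitment, fusion or survival of the differentiating cells.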